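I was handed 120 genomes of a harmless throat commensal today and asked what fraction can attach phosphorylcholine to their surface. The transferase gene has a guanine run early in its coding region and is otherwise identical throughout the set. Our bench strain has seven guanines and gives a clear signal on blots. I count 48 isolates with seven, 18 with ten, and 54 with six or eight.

These lengths arise when the polymerase slips, and the altered run then gets translated. Six and eight shift the frame, so I predict OFF. Ten keeps the frame but adds a glycine, which can be enough to abolish activity. That evidence comes from just one enzyme, so I will mark ten "in frame, function unresolved".

For now I report 48/120 to (48 + 18)/120, or 40% to 55% active. To settle it, I will blot denatured samples from several independent ten-base isolates beside active and frameshifted controls, rechecking their lengths and confirming that the acceptor is present.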